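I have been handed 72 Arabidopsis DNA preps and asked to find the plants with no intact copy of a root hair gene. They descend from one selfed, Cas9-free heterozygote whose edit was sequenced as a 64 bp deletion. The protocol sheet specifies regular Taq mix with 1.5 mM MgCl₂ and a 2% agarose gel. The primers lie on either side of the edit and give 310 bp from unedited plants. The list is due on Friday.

Do I need special conditions? I would if a primer had to distinguish wild type from a tiny indel, because Taq can amplify both at this magnesium level. I would then try hotter annealing and 0.8–1.0 mM MgCl₂, checking each on known mutants because other labs' outcomes conflict.

But my primers match both alleles, and product length tells them apart. I will follow the sheet, including parental, wild-type and water controls. A lone 246 bp band means a homozygous mutant, a lone 310 bp band means wild type, and both together mean a heterozygote.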